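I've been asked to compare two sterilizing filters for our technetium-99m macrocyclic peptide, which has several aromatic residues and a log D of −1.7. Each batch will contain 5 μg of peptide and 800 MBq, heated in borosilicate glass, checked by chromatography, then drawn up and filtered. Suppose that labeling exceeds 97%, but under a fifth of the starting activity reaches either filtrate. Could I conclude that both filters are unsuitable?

That calculation treats everything upstream of the filter as inert, although very little material will be touching it. Any solid offers weak contacts that together can hold a dilute molecule. I'm reminded of RNA work, where some membranes meant to let free RNA pass retain it, for unknown reasons, and the signal gets credited to protein binding.

I could misassign activity too. The tracer meets hot glass before it meets a filter, so whatever stays in the vial would be counted as filter loss, and I might reject two good products. The labeling yield wouldn't warn me, because it describes only the liquid sampled. Nor does a water-loving complex necessarily lack sticky patches.

So no, I couldn't. On limited evidence, ordinary glass alone can keep over 80% of a preparation like this. I'll assay the emptied vial, syringe, filter and filtrate, correct for decay, and judge each filter against what actually enters it. I'll also try 5, 15 and 30 μg in silanized vials beside an untreated one, which should show how much recovery improves. The extra carrier needn't make the batches unrepresentative of imaging doses, since tumor uptake can be best at around 100–300 GBq/μmol. I'll compare the filters using a formulation that recovers reproducibly within that range.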